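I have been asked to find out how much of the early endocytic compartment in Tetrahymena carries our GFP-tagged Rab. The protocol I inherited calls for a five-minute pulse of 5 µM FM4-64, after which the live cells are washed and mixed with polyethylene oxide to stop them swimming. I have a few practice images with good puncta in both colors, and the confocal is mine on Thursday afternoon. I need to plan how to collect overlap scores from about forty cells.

Immobilized Tetrahymena can develop what look like multivesicular phagosomes, and these collect FM4-64. They become commoner as the slide ages, especially in polyethylene oxide, so working through one mount all afternoon risks counting them as endosomes. If they held half the dye and no Rab, my dye overlap would halve. That is only arithmetic, since the artifact has been described just qualitatively.

I will first watch a pilot slide for phagosome-sized red bodies with smaller vesicles inside, learning to tell them from ordinary food vacuoles and posterior endosome clumps. That will fix my rejection rule and how often I remount.

On Thursday, what matters most is focusing through every candidate in the dye channel, with GFP hidden, and capturing only cells with few or none of these bodies. I will log rejections and slide age.

For accepted cells, I will record both colors simultaneously in one plane, threshold each, and divide dye intensity in shared pixels by dye intensity in the whole dye mask. Plotting scores against slide age will show any remaining drift.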